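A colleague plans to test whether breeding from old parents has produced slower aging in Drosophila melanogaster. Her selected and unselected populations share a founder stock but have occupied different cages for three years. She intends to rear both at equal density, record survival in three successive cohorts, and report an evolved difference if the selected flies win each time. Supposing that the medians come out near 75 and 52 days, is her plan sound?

The plan lacks a check on the health of the unselected flies. Separate cages can hold different microbes, and an unnoticed infection can take roughly 20–40% off the lifespan of some laboratory wild types. Her populations may respond differently, but such a loss could explain the whole gap and would recur in every cohort. Nora virus is the main suspect, although it may only accompany the real cause.

She should test both populations for it by RT-qPCR, using pooled flies older than three weeks, a positive control and a host reference gene. She should also run a second wild type, since 52 days is well below the usual healthy 70–90.

If either population is positive, she should treat embryos of both with 3% bleach for 3 minutes, rinse twice in distilled water for 1 minute each, and rear them on normal food. This restores lifespan in positive stocks, and is the first thing to try for a short-lived negative control. After retesting, she should assay treated and untreated flies in parallel, and claim slower aging only if the advantage survives.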